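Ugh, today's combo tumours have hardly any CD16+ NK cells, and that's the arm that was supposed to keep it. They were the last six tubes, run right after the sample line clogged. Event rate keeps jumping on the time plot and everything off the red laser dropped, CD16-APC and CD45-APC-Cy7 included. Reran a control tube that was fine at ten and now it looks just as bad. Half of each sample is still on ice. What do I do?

This is almost certainly the cytometer, since your good control now fails too. A leftover clog or air bubble has probably destabilised the flow and thrown off the red laser delay. Keep the remaining samples cold and dark, and don't load them yet.

1. Check the sheath level, waste and tank seal, and bleed the sheath filter.
2. Remove the tube and prime twice. Run 10% bleach or the approved cleaner for five to ten minutes on high, then water for ten.
3. Run QC beads. If the event rate still jumps, ask the core to clear or replace the sample line. If it's steady but red stays low, have them check laser delay, then power and alignment. Don't compensate by raising voltages.
4. Rerun the control, and continue only when APC and APC-Cy7 match the ten o'clock file.
5. Filter the samples through 35 to 40 µm mesh, dilute and run on low, finishing with the control again.

If it isn't fixed within a couple of hours, move to another cytometer with your compensation controls. Alternatively, fix the stained cells and controls in 1 to 2% paraformaldehyde for 15 minutes, wash and run tomorrow, as APC-Cy7 deteriorates in fixative.

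Exclude those six files, because they can't tell you whether the combo preserved CD16. Next time, interleave the arms so one clog can't take out a whole group.

If the combo includes a shedding blocker and CD16 is still low on a clean rerun, check blood NK cells before concluding it failed. Tumour CD16 can fall despite blocked shedding, possibly through internalisation or reduced synthesis.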